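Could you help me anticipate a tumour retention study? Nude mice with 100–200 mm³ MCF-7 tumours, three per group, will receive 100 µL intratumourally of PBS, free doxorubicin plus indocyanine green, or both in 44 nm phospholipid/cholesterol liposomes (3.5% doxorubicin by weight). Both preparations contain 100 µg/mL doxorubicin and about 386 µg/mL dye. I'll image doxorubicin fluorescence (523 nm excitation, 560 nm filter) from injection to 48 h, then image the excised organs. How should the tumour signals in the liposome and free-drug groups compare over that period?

The liposome tumours will probably start dimmer than the free-drug tumours despite receiving the same dose. Their signal may then hold steady or rise, while the free-drug signal falls quickly over the first several hours, so the curves may well cross and leave the liposome group brighter at 24–48 h. PBS should stay at background. The liposomes probably will retain more drug, but these images won't tell you how much more.

The reason is that doxorubicin quenches its own fluorescence when crowded. Both syringes contain about 0.17 mM overall, but the liposomal drug is confined to a tiny fraction of that volume. A 3.5% loading is about 60 µmol per gram, and vesicles this small enclose roughly 1–2 mL per gram of lipid. That puts the local concentration in the tens of millimolar, well into the quenching range, and drug sitting in the bilayer would be crowded too.

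As the liposomes leak or are broken down, each escaping molecule becomes brighter. The tumour signal can therefore climb while the amount of drug is falling. After an intratumoural injection the whole dose is there from the start, so a rise should not be called accumulation, and a plateau could be release offsetting clearance. Normalising to time zero would exaggerate the liposomes' advantage because their starting value is artificially low. Released doxorubicin is also quenched when it binds DNA, so some of the free-drug decline will reflect nuclear uptake. The excised organ images share these ambiguities.

Before using animals, image the liposomes with and without detergent, alongside the free mixture at the same concentration, to see how large the quenching is. For retention itself, extract tumours and organs in acidified alcohol and measure total doxorubicin by HPLC, at 48 h and ideally in extra mice at an early and an intermediate time.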